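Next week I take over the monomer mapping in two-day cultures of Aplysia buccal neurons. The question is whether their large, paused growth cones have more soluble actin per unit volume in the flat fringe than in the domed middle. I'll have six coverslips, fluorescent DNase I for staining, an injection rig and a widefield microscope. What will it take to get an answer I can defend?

The dome will be bright simply because it is thick, so I'll inject fixable 10 kD fluorescent dextran and use DNase I/dextran. Permeabilizing after fixation preserves the dextran profile's shape.

I also need to know what staining won't wash out. DNase I binds filament pointed ends, which tempts me to distrust the fringe. But cultured Aplysia cones lose most of their peripheral staining on live extraction, and it is the middle that keeps more. I'll measure that in three coverslip pairs.

One of each pair gets 20 minutes of 4% formalin in artificial seawater with 400 mM sucrose, followed by permeabilization.

Its partner goes alive, for 3–5 minutes, into 100 mM PIPES (pH 6.9) with 1% Triton X-100, 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA, at roughly 1000 mOsm. It then gets one wash in PIPES-based buffer and 20 minutes in that buffer with 4% formalin.

I'll stain everything at 5 µg/mL, hold imaging constant, subtract background and work out extracted mean over fixed-first mean for each region.

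Small or matching fractions mean I keep the plain ratio. Anything else gets reported and rerun with longer extraction and a detergent-stable mitochondrial marker. If the signal goes on declining, I won't subtract it. If it levels off over mitochondria, I'll first try masking them in marker-labeled, fixed-first cones and recomputing. If it levels off elsewhere, I'll call its source unknown and confirm the gradient with another monomer probe.

My benchmate asks, "What's holding the stain in the middle, and do you need to know first?"

That is unsettled. Mitochondria might bind the probe, making my ratio understate peripheral enrichment, or the middle might retain real monomer. The cause matters for a later correction, but the check is the same either way, so I'll prepare the pairs.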